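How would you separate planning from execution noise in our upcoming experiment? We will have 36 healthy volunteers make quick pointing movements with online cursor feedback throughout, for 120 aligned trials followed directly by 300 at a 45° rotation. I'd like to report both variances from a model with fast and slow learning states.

Allow planning noise to grow, since fixed variances miss the increasing scatter during training. Give the slow state variance s² and the fast state s² + κ²(m² + P). Estimate κ, propagating the fast mean m and variance P through your schedule without conditioning on movements.

Compare predictions with residual variance and lag-one autocovariance, averaged across volunteers in 21-trial sliding windows. A joint rise at onset favors planning noise, without settling whether it tracks the fast state or recent error. If you see it, report estimates from both versions.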